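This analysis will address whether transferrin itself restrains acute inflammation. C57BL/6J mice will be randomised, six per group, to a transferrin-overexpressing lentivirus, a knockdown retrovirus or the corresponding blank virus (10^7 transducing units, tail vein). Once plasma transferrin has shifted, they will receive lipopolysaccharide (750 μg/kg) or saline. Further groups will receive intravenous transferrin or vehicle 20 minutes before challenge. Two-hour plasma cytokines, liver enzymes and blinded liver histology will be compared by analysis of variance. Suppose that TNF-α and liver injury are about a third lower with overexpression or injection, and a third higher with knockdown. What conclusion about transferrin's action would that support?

A liver macrophage in these mice first encounters viral particles, which could leave it primed or tolerant. However, the immediate response should largely subside while plasma transferrin shifts, and each blank virus supplies comparable exposure. A vector artefact would have to act in opposite directions for the two constructs and also be mimicked by injected protein, which is unlikely.

In the injection arm, the macrophage meets extra transferrin within minutes, and the protein remains in circulation throughout the experiment. Contaminating endotoxin could alter its response, but 20 minutes is short for tolerance to develop, and contamination cannot explain the knockdown result.

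After challenge, the cell releases TNF-α, which peaks in plasma at roughly one to two hours. Sampling thus catches the intended response, although liver injury is still early. A mere shift in timing is a poor explanation when cytokine and injury move together across three manipulations.

The results would support the conclusion that transferrin restrains acute LPS-induced inflammation and early liver injury in these mice. Knockdown indicates that endogenous levels contribute, and injection shows that raising the circulating protein is sufficient for rapid, partial protection. Whether it acts through iron binding, LPS binding or a receptor remains open.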